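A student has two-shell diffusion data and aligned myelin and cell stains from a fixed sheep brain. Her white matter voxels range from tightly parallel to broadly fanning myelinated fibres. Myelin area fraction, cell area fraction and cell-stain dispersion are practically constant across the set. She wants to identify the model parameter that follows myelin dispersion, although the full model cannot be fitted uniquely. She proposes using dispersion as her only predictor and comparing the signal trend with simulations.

**1. How do data like hers arise?**

The fixed brain is scanned, sectioned and stained, and the micrographs are registered to the scan. Within each voxel, the proportion of stained pixels gives area fraction, while structure tensor orientations give dispersion. Each diffusion shell is condensed into two rotational invariants, the l=0 spherical mean and the l=2 anisotropy.

**2. Is one predictor enough here?**

Yes, it is. Trouble arises when myelin density falls as dispersion rises. The dispersion slope then acquires a small change in spherical mean, which makes it look like axons giving way to extra-axonal space, and the metrics must be fitted jointly. In her voxels, density and the cell measures hardly vary. They have no trend to pass to the slope, so her proposal stands.

**3. How does she get from the regression to an answer?**

She fits Y = β₀ + βx, where Y holds the invariants, x is centred myelin dispersion and β₀ is the baseline. She forms Δy = βδ, taking δ as the distance between the 0.1th and 99.9th percentiles of x. Resampling voxels with replacement yields its covariance C.

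She then generates about 20,000 parameter sets from suitable tissue priors and alters each parameter slightly, pairing fraction changes so that the total remains one. This lets her learn the signal derivative's mean μ and covariance Σ for a given baseline. For each candidate, she integrates the likelihood Δy ~ N(aμ, a²Σ + C) over increases and decreases of size a, then divides by the total across candidates.

Last, she plots the winning prediction against her measurements and finds their chi-squared distance. Dispersion by itself predicts steady means in both shells. A good match can be reported, bearing in mind that only single changes were tested and unstained features were not measured. A bad match remains unexplained.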